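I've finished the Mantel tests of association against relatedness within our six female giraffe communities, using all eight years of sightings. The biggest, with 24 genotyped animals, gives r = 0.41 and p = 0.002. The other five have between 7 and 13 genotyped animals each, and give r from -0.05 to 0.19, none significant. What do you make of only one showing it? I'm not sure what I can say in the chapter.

Most likely, only your largest community is big enough to show it reliably. Seven to 13 animals give just 21 to 78 non-independent pairs, against 276, and may include very few close relatives. Significance in one community and not in the others doesn't establish that they differ.

The five estimates are all lower, though, so the effect could be weaker there. To check, draw 1,000 random subsets from the large community at each smaller sample size and rerun the test. If low, non-significant values are common, sampling is a sufficient explanation. If they are rare, a real difference is plausible, provided sighting effort is comparable. One possibility then is that the largest contains separate matrilines that are often apart, which can raise the correlation. Look for recurring modules in its well-sampled years, and retest within them.

I'd also run one overall test of within-community pairs, permuting individuals only within communities, with and without the largest. Then see whether the 0.41 survives removing mother and daughter pairs and controlling for range overlap with MRQAP. Make sure association covers only years when both females were alive and independent.

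Report all six with sample sizes. For now you can write: "Association increased with relatedness in the best-sampled community (r = 0.41, p = 0.002, n = 24). Correlations in the other five were weaker and non-significant, but small samples limit conclusions about variation among communities." Your main result also survives Bonferroni correction for six tests.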